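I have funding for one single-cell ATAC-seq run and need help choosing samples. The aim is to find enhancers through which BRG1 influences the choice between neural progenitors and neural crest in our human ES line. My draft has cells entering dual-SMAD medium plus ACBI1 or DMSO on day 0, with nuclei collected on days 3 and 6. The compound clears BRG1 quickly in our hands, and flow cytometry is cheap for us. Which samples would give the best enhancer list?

Move the first dose to day −1, and verify the fate shift by flow before buying libraries. Dosing at induction can miss the decision while still altering accessibility, giving you a convincing enhancer list from cells that never changed fate.

Pilot 0.5 µM ACBI1, refreshed daily, in five arms: vehicle, day −1 onward, day 0 onward, day −1 to day 0, and day −1 to day 3. Check that pretreated cells lack BRG1 but keep OCT4 and NANOG at induction, and that BRG1 recovers within a day of washout. On days 6 and 9, score NGFR-positive, SOX2/PAX6 double-negative cells and measure PAX3 and MSX1.

Expect crest with continuous treatment and day 3 washout. Transcripts can rise after exposures too short to produce crest, so let the cell counts decide. These timings rest on one line, so add intermediate starts and washouts if yours differs.

Then sequence treated and vehicle cells at induction, inside the confirmed window, and on day 6. Validate candidates with SMARCA4 knockdown, since ACBI1 also degrades SMARCA2 and PBRM1.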